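A drug-treated Leishmania parasite can glow green and keep out a death stain, yet never divide again. Those signs require only retained protein and an intact membrane, so they can promise a recovery that never comes.

Likewise, cytomegalovirus exposed to an entry inhibitor can cling normally to chilled cells, although fewer particles stay attached in the warm. The cold assay possibly captures just the first loose tether. In both cases, passing an easy test is mistaken for passing a harder one.

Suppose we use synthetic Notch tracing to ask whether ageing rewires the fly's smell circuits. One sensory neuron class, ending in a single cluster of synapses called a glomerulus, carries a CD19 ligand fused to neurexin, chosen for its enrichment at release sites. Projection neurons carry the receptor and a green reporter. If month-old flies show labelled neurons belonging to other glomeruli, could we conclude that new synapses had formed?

Here enrichment is the easy test, and signalling only across synapses is the hard one, so the tracer's precision may be overrated. Ordinary contacts could be published as rewiring.

Neurexin fusions can label neurons of the wrong glomerulus despite convincing enrichment, probably because leftover ligand activates receptors outside synapses. Laboratories report mixed results, so check yours before drawing that conclusion. Start with synaptobrevin and syndecan fusions, which can trace selectively, and compare them with neurexin in young, normally wired flies. Count labelled single-glomerulus projection neurons whose dendrites lie outside the donor glomerulus. Reject any ligand that gives more than controls lacking the ligand's driver, and study ageing with one that passes. Confirm any new connection by electron microscopy or paired recording.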